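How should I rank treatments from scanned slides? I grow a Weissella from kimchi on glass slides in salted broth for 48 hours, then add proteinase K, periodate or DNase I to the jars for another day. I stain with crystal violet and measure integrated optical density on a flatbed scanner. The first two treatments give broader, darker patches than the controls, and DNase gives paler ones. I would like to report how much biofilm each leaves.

Stain density is roughly attached biomass multiplied by dye held per unit biomass, on a scanner as in a plate reader. Protease and periodate can increase it, perhaps by spreading out cells that never detach, although this is unproven. Subtract cell-free slide readings, divide by controls given each reagent's complete buffer, and count attached cells on duplicate slides before ranking. Darker patches without more cells suggest altered dye binding. Your DNase result is plausible despite the salt, as DNA may support even two-day-old lactic acid bacterial films.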